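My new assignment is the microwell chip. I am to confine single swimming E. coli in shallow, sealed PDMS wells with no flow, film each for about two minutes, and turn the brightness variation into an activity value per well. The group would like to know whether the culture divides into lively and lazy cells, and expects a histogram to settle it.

A histogram would tell me how much each cell moved during my two minutes. To call a cell lazy, I need to know that it stays that way. In SU8 hydrodynamic traps, MG1655 and Salmonella LT2 jump between motion levels about threefold apart, and a good swimmer can score low just through when it was filmed. My wells have different walls and no flow, so I should check for this without assuming it, and I won't borrow the score values from those traps.

I'll record at 50 frames per second and take each well's mean intensity while it is occupied. Then I'll plot the standard deviation in a moving 5-second window over the standard deviation of an empty well. Dead and motor-stopped cells on the same chip will show me the floor.

The low wells are the ones to watch. Frequent climbs to the lively level would mean the histogram overcounts lazy cells, and I'd report quiet time and continuously quiet cells separately, with the duration. Traces that stay low in longer films would let me keep single values and compare them with the controls. I'll make these plots before naming any groups.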